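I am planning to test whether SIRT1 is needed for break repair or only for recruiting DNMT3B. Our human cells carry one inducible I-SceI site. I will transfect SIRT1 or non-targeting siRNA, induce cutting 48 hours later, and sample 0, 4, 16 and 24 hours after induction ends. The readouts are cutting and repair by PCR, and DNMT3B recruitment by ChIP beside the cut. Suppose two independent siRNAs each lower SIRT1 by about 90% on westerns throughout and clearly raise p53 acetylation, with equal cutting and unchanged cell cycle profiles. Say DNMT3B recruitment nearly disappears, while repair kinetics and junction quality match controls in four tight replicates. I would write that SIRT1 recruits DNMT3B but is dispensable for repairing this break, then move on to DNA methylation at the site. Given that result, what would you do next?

Your DNMT3B result is well supported. Two independent siRNAs make an off-target effect unlikely, equal cutting means that the ChIP signal did not vanish for lack of breaks, and unchanged cell cycle profiles argue against a shift in the repair pathways available. Four tight time courses with normal junctions also make it unlikely that you missed a large repair defect in these cells.

The difficulty lies in the word "dispensable," because these cells still contain about a tenth of their SIRT1. A western measures protein pooled from the whole lysate, whereas your repair assay concerns one site per cell. A tenth of the normal supply could be ample for a protein that gathers at a single break. Raised p53 acetylation shows that activity has become limiting for p53, but says little about how much is needed at the cut.

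Does the loss of DNMT3B show that SIRT1 is gone from the site? It shows that there is too little for that particular job. Recruiting a detectable amount of DNMT3B might require sustained occupancy, while repair might need only a few enzyme molecules acting briefly. In that case you would obtain exactly these results even though SIRT1 was required for both. You would then report a separation of functions that was really a difference in dose sensitivity, and that distinction is the very question you set out to answer.

More siRNA replicates would leave the same remainder. A SIRT1 ChIP could reveal protein lingering at the break, but a blank result could not exclude brief visits. Your interpretation may well be right, since SIRT1 is not part of the core end-joining machinery, but testing it requires removing the remainder.

For now, I would write that DNMT3B recruitment depends on SIRT1 and that repair tolerates 90% depletion. Before moving to methylation, I would knock out SIRT1 in this line and repeat the repair time course, confirming that no protein remains and including a rescue with wild-type SIRT1. If repair stays normal, you can call it dispensable.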